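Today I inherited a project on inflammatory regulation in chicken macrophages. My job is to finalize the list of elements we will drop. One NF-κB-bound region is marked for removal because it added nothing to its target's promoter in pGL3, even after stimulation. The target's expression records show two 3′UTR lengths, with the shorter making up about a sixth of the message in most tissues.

That scarce short isoform suggests a weak proximal polyadenylation site. The region might improve cleavage there, which pGL3's highly efficient SV40 site would hide. Precedent is slim, so I will test it. Keeping the native promoter, I will replace SV40 entirely with about 100 base pairs spanning the proximal site and run both backbones with and without the region. The proximal fold change gives net output, and dividing it by the SV40 fold change estimates processing. I will also disrupt the region and measure isoforms and total mRNA in resting and stimulated cells.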